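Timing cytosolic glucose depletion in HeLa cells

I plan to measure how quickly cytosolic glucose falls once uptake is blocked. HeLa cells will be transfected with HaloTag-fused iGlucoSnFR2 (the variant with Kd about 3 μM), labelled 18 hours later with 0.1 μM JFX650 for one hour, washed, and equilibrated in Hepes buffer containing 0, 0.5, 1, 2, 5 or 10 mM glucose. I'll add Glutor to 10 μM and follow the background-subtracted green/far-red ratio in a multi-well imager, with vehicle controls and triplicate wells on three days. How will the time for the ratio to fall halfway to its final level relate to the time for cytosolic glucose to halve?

Let's follow the glucose. It enters through transporters, sits free in the cytosol and leaves mainly by phosphorylation. With millimolar glucose outside, we expect very roughly 0.1 to a few millimolar inside, perhaps less at the lowest supply. Once Glutor blocks entry, hexokinase drains that pool.

Next we ask how much of that loss the sensor sees. Its occupancy is concentration divided by concentration plus Kd. With a Kd of 3 μM, we get 99.7% at 1 mM and 99.4% at 0.5 mM, so the halving we want is invisible. Even at 30 μM, with 97% of the glucose gone, occupancy is 91%. To escape this, resting glucose would have to be near or below the Kd, and even a severalfold weakening of affinity in cells would not get us there.

Finally we turn occupancy into a ratio. The far-red label corrects for sensor abundance but cannot undo saturation. If glucose drains almost completely, the ratio reaches halfway at about 3 μM. From 1 mM, that takes roughly eight half-lives for exponential decay, or about twice the true halving time if consumption stays constant. Hexokinase moves between those regimes, so we have no fixed correction.

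The ratio's half-time will therefore substantially overestimate the glucose halving time, probably severalfold. We should see a plateau, longer at higher starting glucose, followed by a late drop marking near exhaustion. The glucose-free wells should change little, and residual uptake could keep high-glucose wells saturated throughout. To time halving, we need a variant with a Kd around the millimolar range, calibrated in permeabilised cells, and we should convert ratios to concentrations first.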